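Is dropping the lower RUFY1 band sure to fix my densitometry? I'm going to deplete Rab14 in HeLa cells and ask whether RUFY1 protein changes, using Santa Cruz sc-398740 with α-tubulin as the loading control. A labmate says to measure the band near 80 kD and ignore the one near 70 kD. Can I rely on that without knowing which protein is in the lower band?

Best answer: Yes, for measuring the long isoform. In HeLa lysates, sc-398740 detects long-isoform RUFY1 at about 80 kD. Its 70 kD band is non-specific and stays when RUFY1 is knocked down, even though it sits just where the short isoform should run.

The protein responsible is unidentified, but the fix doesn't depend on naming it. Signal outside your measurement box stays out of your result, whatever produces it. If you include it, a steady background enters both sides of your comparison and drags the fold change toward one, so a real response to Rab14 depletion looks weaker than it is.

What you won't get is total RUFY1. HeLa cells do make the short isoform, in smaller amounts than the long one. Whether it adds a little to the lower band is unsettled, but that band is mainly something else and cannot serve as its readout.

Box the 80 kD band alone, divide by α-tubulin in each lane, and report the depleted-to-control ratio as the change in long-isoform RUFY1.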